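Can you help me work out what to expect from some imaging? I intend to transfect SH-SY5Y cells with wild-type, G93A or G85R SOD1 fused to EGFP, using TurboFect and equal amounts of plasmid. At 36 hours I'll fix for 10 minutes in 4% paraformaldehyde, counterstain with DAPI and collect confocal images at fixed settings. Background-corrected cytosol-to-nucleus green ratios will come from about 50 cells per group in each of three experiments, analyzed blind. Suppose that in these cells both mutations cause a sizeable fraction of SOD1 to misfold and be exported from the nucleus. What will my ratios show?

The signal begins as a fusion of roughly 43 kDa made in the cytosol. Wild-type SOD1-EGFP normally reaches both compartments, although dimerization slows its passage through nuclear pores. The tag could distort the comparison if it prevented nuclear entry or destabilized wild-type SOD1 as much as the mutations do. Neither is likely, since 36 hours allows ample entry and the wild-type protein is very stable. Active export readily handles cargo of this size, and slower passive re-entry would, if anything, sharpen the difference.

After misfolding, the fusion could stay soluble, aggregate or be degraded. EGFP folds as a separate domain and generally remains fluorescent when its SOD1 partner misfolds, so the exported material should stay visible. Degradation may dim the mutants, especially G85R, but overall brightness cancels in a within-cell ratio. Erasing the shift would require most exported protein to be destroyed or darkened, and even then the nucleus would be depleted. Bright inclusions could skew individual cells, so diffuse, unsaturated regions should be measured.

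Finally, ten minutes in 4% paraformaldehyde should retain both soluble and misfolded fusion while preserving adequate fluorescence. With no extraction before fixation or conformation-dependent antibody, there is little opportunity to lose the relevant pool selectively.

Both G93A and G85R should therefore give higher cytosol-to-nucleus ratios than wild type, with visibly darker nuclei. Wild type should be more evenly distributed, though not necessarily at a ratio of one. The supposition does not fix the size of the increase or the order of the mutants.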